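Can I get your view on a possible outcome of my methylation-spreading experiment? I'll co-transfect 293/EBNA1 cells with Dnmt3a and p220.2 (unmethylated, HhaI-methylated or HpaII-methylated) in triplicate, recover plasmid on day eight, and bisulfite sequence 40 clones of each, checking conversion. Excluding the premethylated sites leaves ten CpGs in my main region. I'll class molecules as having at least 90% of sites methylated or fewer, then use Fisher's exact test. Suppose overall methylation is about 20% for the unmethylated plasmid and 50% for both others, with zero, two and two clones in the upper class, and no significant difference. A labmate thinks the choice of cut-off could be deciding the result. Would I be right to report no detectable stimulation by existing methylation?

Let's follow the methyl groups from the cell to the test. Dnmt3a adds them to the plasmid, maintenance methylation carries them through replication, and we recover the molecules on day eight. Could we simply be counting the marks we put in? We have excluded those sites, so methylation at the remaining ten CpGs should be new. Next comes bisulfite, where unconverted cytosines could masquerade as methylation. That would need roughly 40% of unmethylated sites to escape conversion in just the premethylated samples, which our conversion check would reveal.

So we reach the sequences with about 80 of 400 sites methylated in the control and 200 of 400 in each premethylated plasmid. The average molecule has gone from two methylated sites to five.

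Now we apply the cut-off, and here the signal gets left behind. A molecule with eight methylated sites lands in the same class as one with none. The two upper-class clones hold at most 20 of those 200 marks, so nearly all the increase is invisible to the test. Zero versus two out of 40 gives a two-sided p of about 0.49, which tells us only that nearly complete methylation is rare in every group.

We would therefore be wrong to report no detectable stimulation, and your labmate is right. The likeliest reading is that existing methylation raises methylation at neighbouring sites about 2.5-fold. We should plot methylated sites per molecule, from zero to ten, and compare those full distributions, keeping track of which transfection each clone came from, instead of choosing another cut-off.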